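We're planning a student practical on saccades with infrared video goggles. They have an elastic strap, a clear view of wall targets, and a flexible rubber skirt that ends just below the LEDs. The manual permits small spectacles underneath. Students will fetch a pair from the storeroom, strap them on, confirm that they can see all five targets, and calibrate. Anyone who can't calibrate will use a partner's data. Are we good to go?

Best answer: Seeing the targets proves that light gets from wall to eye, but tracking depends on a second route, from emitter to eye to camera. A bendable edge, crowded by something worn beneath it, can close one route and spare the other.

Spectacles might tuck your skirt over the LEDs, leaving their owners wrongly labelled untrackable. I can't say that your model does this. On the Vive Pro Eye, though, frames can push rubber flaps over the illuminators without always blocking the view, which is a probable cause of failed calibration. There, turning the flaps down and warming the headset against fog generally gets wearers calibrated.

Before class, fit your goggles over several pairs of spectacles and look at where the skirt ends up. If it covers an LED, fold it clear and retry. The eye image should improve if that was the trouble. In that case, add the folding step to the handout, with a refit required before anyone borrows data. Bring the goggles out early to warm, and check for misting when worn. Finally, have students look at the targets again after calibrating, since those in spectacles may still show more offset and scatter.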